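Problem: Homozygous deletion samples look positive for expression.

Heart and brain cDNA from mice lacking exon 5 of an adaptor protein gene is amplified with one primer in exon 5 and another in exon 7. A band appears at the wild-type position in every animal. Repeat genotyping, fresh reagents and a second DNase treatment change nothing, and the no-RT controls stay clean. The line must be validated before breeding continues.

Cause: Spliced mRNAs sometimes reinsert into the genome as retrocopies. These survive the knockout and, if transcribed, can supply RNA with both primer sites at the usual spacing. DNase and no-RT controls address only DNA.

Remedy: Query genome assemblies with the mRNA sequence to find intronless copies. Pick a restriction site present only in the parental amplicon, and digest products from both genotypes alongside pure parental product, which must cut completely. Fragments in wild type but none in knockouts show that the intact transcript is gone. Sequence several clones of the surviving band to establish its source.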